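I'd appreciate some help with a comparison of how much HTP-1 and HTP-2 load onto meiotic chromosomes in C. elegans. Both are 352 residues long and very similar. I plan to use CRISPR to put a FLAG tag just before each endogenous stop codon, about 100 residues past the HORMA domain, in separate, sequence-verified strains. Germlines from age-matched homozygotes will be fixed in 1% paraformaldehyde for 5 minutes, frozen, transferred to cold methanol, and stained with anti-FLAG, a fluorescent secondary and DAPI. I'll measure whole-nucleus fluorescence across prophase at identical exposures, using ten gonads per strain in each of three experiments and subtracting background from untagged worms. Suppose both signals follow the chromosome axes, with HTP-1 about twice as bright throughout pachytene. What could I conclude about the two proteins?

Using the same epitope at the same position on two such similar proteins makes this a fair comparison, because antibody affinity is shared and fixation and accessibility should be much alike.

I did consider whether the tag could impair them. Their C-terminal tails carry closure motifs that other HORMA domains can bind, so the region has a function. However, FLAG adds only eight residues, removes nothing and sits well away from the HORMA domain that recruits each protein to the axis. Closure motifs can also work within a longer chain. To create your result, the tag would have to halve the loading or detection of one paralogue relative to the other while leaving both on axes, which seems unlikely. Normal embryo viability, male frequency and six DAPI bodies at diakinesis would confirm HTP-1 function. Those checks say less about HTP-2, whose loss is largely tolerated when HTP-1 is present.

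The other consideration is that whole-nucleus fluorescence includes unbound protein, which subtracting untagged background won't remove. For equal loading to look like a twofold difference, though, at least half of the HTP-1 signal would have to lie off the axes. That should be evident as substantial staining between chromosomes. With both signals following the axes, it is unlikely to explain the difference, and you can check by applying a chromosome or axis mask to the same images.

I would conclude that both proteins load onto meiotic axes and that HTP-1 is roughly twice as abundant in pachytene nuclei, most likely reflecting correspondingly greater axis loading. Report that as an approximate ratio of tagged protein signal. It doesn't tell you that HTP-1 binds more tightly, since greater expression or stability would give the same result, or that abundance explains any functional difference between the two.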